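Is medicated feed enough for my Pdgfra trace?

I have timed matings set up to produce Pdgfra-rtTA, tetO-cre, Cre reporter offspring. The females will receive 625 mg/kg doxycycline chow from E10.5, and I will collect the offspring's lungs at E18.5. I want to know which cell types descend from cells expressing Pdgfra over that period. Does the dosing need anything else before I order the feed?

Best answer: Your plan is fine. Feed alone becomes a concern when induction must begin after delivery, because nursing pups probably get too little doxycycline from milk. That is when you would inject the pups at P0 as well. Your entire window falls within pregnancy, when the drug crosses the placenta and maternal chow is effective.

Go ahead and feed the females from E10.5 to E18.5. As usual, include undosed embryos of the same genotype for background, and check what fraction of PDGFRα-positive cells carry the reporter.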